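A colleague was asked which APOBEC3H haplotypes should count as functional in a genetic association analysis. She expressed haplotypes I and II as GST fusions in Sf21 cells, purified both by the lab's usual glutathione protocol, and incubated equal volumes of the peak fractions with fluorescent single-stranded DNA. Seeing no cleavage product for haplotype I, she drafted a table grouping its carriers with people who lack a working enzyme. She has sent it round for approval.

That table would classify people as lacking an activity that the purification may have destroyed. GST-tagged haplotype I made in insect cells can be clearly active on glutathione resin yet undetectable once eluted. Her blank lane cannot support the grouping, and the essential correction is to repeat the assay without eluting.

She should capture both haplotypes and test them in one session, as resin-bound enzyme also deteriorates at 4°C. These conditions are reasonable to start with:

1. Rinse each resin in cold PBS with 250 mM NaCl and 1% Triton X-100, then in the same solution without Triton.
2. Resuspend to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Straight away, transfer 18 µL portions with a wide-bore tip, remixing between them.
4. Add 2 µL of 1 µM fluorescent substrate whose only cytosine follows a thymine. Agitate for two hours at 37°C.
5. Spin, expose the supernatant to uracil DNA glycosylase and then alkali, and resolve it on a denaturing gel.
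6. Subtract background and report product/(product + remaining substrate).

Product should be absent with E56A mutant beads and when glycosylase is omitted. A uracil-containing oligonucleotide incubated with beads will verify recovery and cleavage. Weak signals call for more or fresher beads and a parallel RNase A test for RNA inhibition.

She also needs to match enzyme amounts on a stained gel, because equal volumes do not ensure this. Haplotype I accumulates to about a tenth of the haplotype II level in human cells, but their activities are similar at equal amounts. Her table should distinguish abundance from catalytic ability.

The evidence for elution loss is qualitative and limited to one construct. Comparing matched amounts of beads and eluate from a single batch would show whether it explains her result. Approval should wait for the repeat.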